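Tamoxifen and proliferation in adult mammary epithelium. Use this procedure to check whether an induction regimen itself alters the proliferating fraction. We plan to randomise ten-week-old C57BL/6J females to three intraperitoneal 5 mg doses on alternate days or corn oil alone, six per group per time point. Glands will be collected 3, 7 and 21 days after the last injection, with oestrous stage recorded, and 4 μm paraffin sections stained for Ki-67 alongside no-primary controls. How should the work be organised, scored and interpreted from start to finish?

Ki-67 marks cycling cells, so the percentage of positive epithelial nuclei estimates the proliferating fraction. Tamoxifen can alter this through oestrogen receptors, directly or by disturbing the oestrous cycle.

Residual puberty could matter if ducts were still elongating when dosing began. By ten weeks, however, outgrowth is essentially complete, leaving little to delay, and controls are the same age. These mice are suitable adults.

Spread treatments across cages, and collect the same gland at a consistent time of day. Fix uniformly, then perform antigen retrieval and staining in balanced batches. Confirm that no-primary controls are clean and that lymph node cells stain. Score coded slides, counting roughly 1,000 or more epithelial nuclei per mouse in systematically sampled fields.

Analyse one percentage per mouse by treatment, time and their interaction, reporting differences with confidence intervals and showing oestrous stage alongside. A difference from time-matched oil controls indicates that the regimen alters proliferation. Convergence by day 21 suggests a transient effect, while a persisting difference calls for a longer washout.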